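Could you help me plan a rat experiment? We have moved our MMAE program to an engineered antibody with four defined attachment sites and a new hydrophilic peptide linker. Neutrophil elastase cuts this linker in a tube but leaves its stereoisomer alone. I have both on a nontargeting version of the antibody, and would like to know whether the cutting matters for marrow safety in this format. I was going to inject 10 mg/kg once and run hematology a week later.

Prepare enough material for four weekly doses. Counts in the first week appear to reflect mainly hydrophobicity and nonspecific uptake, which your isomers should share. Injury tied to cleavage seems to need time and repeated exposure, so your draft could make the two look equally safe when they are not.

1. Confirm that loading, hydrophobicity and antibody exposure match. To compare nonspecific binding, incubate fluorescently labeled conjugates in plasma for 96 hours at 37 °C, then measure high-molecular-weight species by size-exclusion chromatography.
2. Assign five or six rats each to vehicle, cleavable conjugate and resistant conjugate. Three per group leaves little margin unless the effect is large.
3. Inject 10 mg/kg intravenously on days 1, 8, 15 and 22. If your conjugates prove more hydrophobic than expected, you may need less, since even one such dose can then empty much of the marrow.
4. Measure neutrophils and reticulocytes before the day 8 and day 22 injections and on day 28 or 29. Declare the late comparison between conjugates primary. Add day 5 if you want to catch a passing dip.
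5. Necropsy on day 29 and have myeloid and erythroid cellularity graded in sternum and femur. To save money, omit interim necropsies and keep every dose.
6. Assay unconjugated MMAE if you can. Higher levels with the cleavable linker are an expected result of cleavage, even at equal antibody exposure.

Counts that start together and separate late, with histology agreeing, support cumulative injury from cleavage. If day 8 shows nothing, keep dosing before you consider escalating. A wide early gap should send you back to binding and clearance, and severe depletion in both arms calls for a lower dose.

The evidence behind this schedule is narrow, so use your own time course to check it in this format. A positive result will not identify elastase as the responsible enzyme or show where cleavage happens.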